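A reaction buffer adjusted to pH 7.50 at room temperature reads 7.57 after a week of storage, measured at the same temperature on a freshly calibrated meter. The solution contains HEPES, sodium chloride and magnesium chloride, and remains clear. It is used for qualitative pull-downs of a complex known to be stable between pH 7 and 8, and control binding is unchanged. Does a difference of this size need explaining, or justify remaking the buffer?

No, keep using it. A difference of 0.07 pH units is within ordinary variation between calibrations and electrode readings on different days. Both values are well inside the complex's stable range, the solution is clear and control binding is unchanged, so there is nothing to explain or readjust. Remake it if it turns cloudy, the pH keeps moving by a few tenths or the controls change.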